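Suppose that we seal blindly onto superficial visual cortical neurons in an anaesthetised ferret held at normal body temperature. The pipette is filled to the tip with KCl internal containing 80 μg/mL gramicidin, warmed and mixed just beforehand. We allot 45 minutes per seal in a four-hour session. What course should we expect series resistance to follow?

The allotted time invites us to expect a gradual change throughout it. But an allowance inherited from other conditions need not describe the process. Where successes are much faster, those still pending late on may be mostly failures.

Mouse cortex exposed to this recipe suggests two courses. Usable patches fall from around 1,100 to 50 MΩ within 10 minutes, whereas those remaining above 100 MΩ reportedly never become usable. With sparse evidence and no known cause, we can only suspect the same in ferrets. If so, mistaking a slow drift for progress would cost 35 minutes each time.

We should therefore plot resistance every 30–60 seconds from sealing and follow the first few laggards to the end. If the pattern carries over, good patches should plateau early and laggards should stay unusable. In that case, we replace any pipette still above 100 MΩ at 10 minutes.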